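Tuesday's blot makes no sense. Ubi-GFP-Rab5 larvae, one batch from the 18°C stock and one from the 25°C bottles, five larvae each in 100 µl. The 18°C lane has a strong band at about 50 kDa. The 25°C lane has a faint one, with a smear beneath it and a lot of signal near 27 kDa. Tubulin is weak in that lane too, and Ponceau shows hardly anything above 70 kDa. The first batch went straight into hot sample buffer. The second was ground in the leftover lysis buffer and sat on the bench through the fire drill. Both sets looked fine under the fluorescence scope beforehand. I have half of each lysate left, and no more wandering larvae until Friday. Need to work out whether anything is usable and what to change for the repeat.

The 25°C lysate almost certainly degraded on the bench. Full-length GFP-Rab5 should run at about 50 kDa, and the smear and 27 kDa signal fit digestion down to the resistant GFP core. Weak tubulin and the loss of large proteins on Ponceau staining point to general proteolysis, probably by gut enzymes in buffer with spent inhibitors. Real turnover at 25°C could release some GFP, but wouldn't strip the whole lane.

The 18°C lysate is usable, so I'll freeze it as a positive control. The other half is beyond rescue, and this blot tells me nothing about rearing temperature.

For Friday's repeat:

1. I'll collect five wandering larvae per tube, ideally three tubes per temperature, then rinse in cold PBS, blot dry and freeze on dry ice. They can wait at -80°C if the 18°C stock lags.
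2. I'll grind each tube straight into 100 µl of hot 2x sample buffer with fresh DTT, getting it to 95°C for five minutes before starting the next. After that, an interruption won't matter.
3. I'll spin for five minutes at full speed, avoid the fat layer, and load 10 µl on a 12% gel beside Tuesday's good lysate.
4. I'll check that Ponceau shows large proteins in every lane before using any antibody.

If the 25°C lanes come back clean, it was handling. The 18°C band may still be stronger, since some Ubi-driven proteins are more abundant at that temperature. If extra free GFP persists with normal tubulin and Ponceau, it probably reflects turnover in the animal. If everything still smears, I'll dissect out the guts before lysis. Should I need native lysate later, I'll use fresh inhibitors, work on ice and boil an aliquot immediately.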